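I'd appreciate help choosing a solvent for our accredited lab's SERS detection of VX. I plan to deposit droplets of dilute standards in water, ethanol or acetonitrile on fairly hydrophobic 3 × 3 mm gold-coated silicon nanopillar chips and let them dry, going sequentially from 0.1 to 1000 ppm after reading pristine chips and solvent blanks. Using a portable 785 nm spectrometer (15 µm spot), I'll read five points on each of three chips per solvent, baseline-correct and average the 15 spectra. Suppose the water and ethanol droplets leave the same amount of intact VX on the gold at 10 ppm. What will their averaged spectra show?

A 15 µm spot samples only a tiny part of the chip, so the signal depends on how much VX lies in the hot spots under the laser. Equal totals on the gold do not guarantee equal local coverage.

On a hydrophobic surface, water beads up and dries onto a small area, whereas ethanol spreads across most or all of the chip. As a rough illustration, a 1 mm deposit has about eleven times the surface density of the same amount spread over 9 mm². Drying also pulls nanopillars together to form hot spots, and water's higher surface tension should favour this wherever it wets them. Averaging 15 spectra reduces scatter but removes neither systematic difference.

Expect the same VX band positions but unequal intensities. Water will probably give the clearly stronger average if your points fall within its dried footprint, and a weak or erratic one if they miss it. I would provisionally choose water, locate the deposit before reading, and calibrate in that solvent.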